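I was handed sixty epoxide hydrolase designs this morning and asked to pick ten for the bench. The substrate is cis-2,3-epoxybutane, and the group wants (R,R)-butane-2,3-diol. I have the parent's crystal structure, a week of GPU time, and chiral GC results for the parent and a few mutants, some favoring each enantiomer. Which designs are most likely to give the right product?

My usual screen would be to count near-attack conformations, so I should recall when that fails. It becomes unreliable when the reacting carbons carry bulky or conjugating groups, such as phenyl rings. Clashes and orbital alignment that develop near the transition state can then decide the outcome, and I would need to compare both transition states in a large DFT cluster.

Here each epoxide carbon carries only a methyl group and a hydrogen. There is no aryl ring to align and no large group to jam against the pocket. Counting is a reasonable screen, and I will go ahead with it.

1. I will model the designs and known variants from the crystal structure, assigning catalytic protonation states from the mechanism.
2. I will dock the epoxide in plausible orientations, retain the nucleophilic water, then solvate and equilibrate each system.
3. I will run several independent simulations per variant with different starting velocities, so that one trapped pose cannot dominate.
4. Before looking at the results, I will set the criteria for a reactive frame: a short distance from water oxygen to carbon, a backside approach, and intact catalytic hydrogen bonds. Both carbons get identical cutoffs.
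5. I will work out which diol each attack gives, remembering inversion at the attacked carbon, and count the frames for each.
6. I will estimate ee as (N wanted − N unwanted)/(N wanted + N unwanted), taking the uncertainty from the spread among independent runs.
7. I will check that the known variants come out with their measured preferences.
8. I will choose ten designs with both a favorable ratio and a reasonable number of reactive frames, since a ratio built on a handful of frames means little.

Those ten go for expression, and chiral GC will supply their actual ee.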